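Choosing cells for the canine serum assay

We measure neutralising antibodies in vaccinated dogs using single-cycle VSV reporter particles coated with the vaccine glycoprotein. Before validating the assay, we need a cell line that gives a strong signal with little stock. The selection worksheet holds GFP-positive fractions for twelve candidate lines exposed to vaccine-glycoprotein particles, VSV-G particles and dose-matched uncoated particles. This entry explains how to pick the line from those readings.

1. Consider all twelve candidates, whatever their VSV-G result. A line can exclude VSV-G yet admit the vaccine glycoprotein efficiently, and it could be your best assay host.
2. Accept a line as able to report entry when either coat reproducibly beats its uncoated wells. The core is shared, so either signal shows that it functions.
3. Reread blank lines at 72 hours and try another broadly active coat with a different receptor. List those still blank as unresolved, since the failing step is unknown.
4. Rank on the vaccine glycoprotein alone. For equal cell numbers and unsaturated positive fraction p, use m = −ln(1 − p) and T = (m − m_background)/v, with v the stock volume. Our convention is log10(T_line/T_reference), with the same stock on a fixed susceptible line. Dividing by VSV-G would reward poor control entry and could put a mediocre host first.
5. If the winner admits only the vaccine coat, verify that a known blocking antibody removes its signal. Few such lines have been characterised, and every serum titre will depend on that specificity.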